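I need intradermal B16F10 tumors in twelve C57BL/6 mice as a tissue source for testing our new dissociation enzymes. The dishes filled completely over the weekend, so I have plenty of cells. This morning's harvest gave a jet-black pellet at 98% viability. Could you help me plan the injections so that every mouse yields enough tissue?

Postpone the injections and thaw another vial. A black pellet from full dishes points to overgrown cells that give smaller tumors or none, and viability staining cannot detect that change. Passage the new culture three to five times, always below 80% confluence, and get your numbers by adding dishes. Look for a gray-to-white pellet at each spin, and start over if it turns black. Once you have pale cells with at least 95% viability, inject 2 × 10^5 per mouse. The color evidence is limited, so record pellet shade alongside your tumor sizes.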